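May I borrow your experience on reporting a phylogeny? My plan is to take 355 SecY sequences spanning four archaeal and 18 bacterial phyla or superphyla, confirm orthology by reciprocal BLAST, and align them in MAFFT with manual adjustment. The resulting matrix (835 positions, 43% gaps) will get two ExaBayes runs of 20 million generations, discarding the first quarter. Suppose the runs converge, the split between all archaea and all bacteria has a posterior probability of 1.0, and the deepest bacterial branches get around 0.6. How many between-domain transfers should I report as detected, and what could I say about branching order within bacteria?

I start with what these methods assume: homologous columns, and substitution patterns resembling those of the mostly soluble proteins behind standard models. SecY is a membrane protein with ten transmembrane helices, so hydrophobic replacements can saturate or converge in ways a general model handles imperfectly. That could readily rearrange short, ancient bacterial branches. To hide a transfer, though, it would have to pull an archaeal-type sequence in a bacterium across the long branch between the domains, or the reverse. The two forms are distinct enough that I find this unlikely.

Then I wonder about the 43% gaps. SecY is typically around 430 to 490 residues long, and spreading that over 835 columns gives roughly this gap fraction. It fits a well-occupied core plus lineage-specific insertions. Gaps are treated as missing data, so sparse columns contribute little, although misaligned loops could nudge weak nodes. Misalignment would have to overwhelm hundreds of core positions to put a sequence in the wrong domain. A trimmed rerun would document this cheaply, but I would expect the same split.

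Finally, reciprocal BLAST could exclude a foreign copy if I searched only within each domain using strict cutoffs. With both domains represented, a transferred SecY should still be recognised as an ortholog, so this mainly limits the claim to the sequences included.

I would report zero between-domain transfers detected among the 355 sequences, since archaea and bacteria separate completely with a posterior probability of 1.0. That is consistent with vertical inheritance at the domain level, without excluding transfers in unsampled lineages or before either domain diversified. The deepest bacterial branching order is unresolved at 0.6, so I would collapse those nodes and discuss only well-supported clades, say those at 0.95 or above. The weak support is not itself evidence of transfer within bacteria or of a rapid radiation.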